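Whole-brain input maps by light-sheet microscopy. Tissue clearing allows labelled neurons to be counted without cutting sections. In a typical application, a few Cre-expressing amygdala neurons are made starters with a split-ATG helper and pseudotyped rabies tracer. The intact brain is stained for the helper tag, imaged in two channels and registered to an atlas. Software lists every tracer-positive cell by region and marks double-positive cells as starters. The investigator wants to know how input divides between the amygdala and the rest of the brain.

The telling detail is that only a few starters lie within a much larger field of helper-infected cells. Some of those cells produce a little TVA without Cre, even from a split-ATG construct. It is enough to admit pseudotyped tracer, although the tag remains undetectable. The software correctly finds these fluorescent cells and wrongly files them as inputs. Better optics cannot reveal how the tracer got in. Their number can rival the local inputs of a single starter, whereas remote regions are normally spared, so the exported table exaggerates the amygdala's share.

The essential remedy is to process several no-Cre brains alongside the experimental ones. Match virus batches, doses, coordinates, clearing, imaged volume and detection settings. Match the interval from injection to fixation as well, because labelling accumulates.

From each experimental brain, extract the local count L, excluding starters, and the distant count D. From each control, extract the local count B. Verify that controls lack distant labelling, and overlay the maps to compare spatial spread. The corrected ratio is

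(mean L − mean B)/mean D.

Obtain an approximate interval by bootstrapping animals within both groups. Do not take logarithms, as the numerator can be zero or negative.

Next, take the highest control count, Bmax, and evaluate (L − Bmax)/D for every brain. Where L does not exceed Bmax, retain the brain and describe its local signal as indistinguishable from background. To test whether one local cell type with count C predominates in the other brains, charge all background to that type using (C − Bmax)/(L − Bmax).

Publish raw, control and corrected counts, and draw only conclusions that withstand subtraction. The procedure cannot say which points on the map are true inputs, and another control could exceed Bmax. It changes little when local counts dwarf background or when only remote regions are compared.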